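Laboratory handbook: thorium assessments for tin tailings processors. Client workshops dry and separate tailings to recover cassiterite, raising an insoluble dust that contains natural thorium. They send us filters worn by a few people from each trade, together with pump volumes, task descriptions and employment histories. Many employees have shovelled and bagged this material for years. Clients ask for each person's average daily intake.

Trade averages can understate intake severalfold, so steps 5–8 are essential for the most exposed.

1. Measure the activity median aerodynamic diameter and use a sampler validated for it. Seven-hole heads can miss half or more from 10 µm upwards.
2. Weigh filters, because dust absorbs alpha particles. Correct for a percentage loss of approximately 30.3L − 4.90L² + 0.283L³, where L is loading in mg/cm².
3. Use arithmetic trade means, reviewing any with a geometric standard deviation of 2.5 or more. Resample highly exposed individuals, since colleagues can differ twofold.
4. Multiply concentration by daily hours and 1.2 m³/h, or 1.7 for heavy work. Divide thorium-chain alpha activity by six for thorium-232, assuming equilibrium.
5. Select people with long service, suspected abnormal intakes or annual doses approaching 5–6 mSv for bioassay, which reflects what actually entered the body.
6. Confirm that predicted signals exceed detection limits and dietary background in unexposed controls. Urine ICP-MS detects 0.002–0.01 mBq/day, while lung counting and exhaled thoron need burdens of roughly 10–30 Bq. At low doses, rely on corrected air sampling.
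7. Collect repeated 24-hour urines, because one is uncertain by a factor of about 1.6. Add lung measurements where feasible.
8. Divide each background-corrected result by the current ICRP prediction for 1 Bq/day over that person's service, assuming Type S absorption, nose breathing and the measured size. This gives average Bq/day, so compare it with air estimates for the same years.
9. Vary the assumptions. Size and mouth breathing shift intake two- to threefold but dose little. Slower dissolution raises urine-based dose while barely changing lung-based intake.
10. If disagreement persists, examine sampling, grouping and respirator use, then reassess the individual. Uncredited respirator use cannot explain higher bioassay results.

Never substitute a fixed multiplier. The evidence comes from one industry, and whether corrected air sampling closes the gap is untested. Step 8 checks this locally.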